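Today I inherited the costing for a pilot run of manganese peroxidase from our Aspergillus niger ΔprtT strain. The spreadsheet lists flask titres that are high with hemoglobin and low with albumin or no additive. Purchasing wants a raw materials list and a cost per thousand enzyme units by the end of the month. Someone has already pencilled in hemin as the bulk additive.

Titres like these can arise because hemoglobin supplies helpful protein, even without prtT, and albumin imitates that poorly. I could mistake this for heme limitation and budget for hemin that does nothing.

Before pricing, I'll test autoclaved, heme-free soy protein at 5 g/L and skim milk at 7.5 g/L against filtered hemoglobin. If (candidate − plain)/(hemoglobin − plain) reaches about one at matched times and protein doses, I'll cost that candidate, including extra purification. Labs report differing outcomes, so I'll also try fresh hemin, alone and with protein, before crossing it off.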